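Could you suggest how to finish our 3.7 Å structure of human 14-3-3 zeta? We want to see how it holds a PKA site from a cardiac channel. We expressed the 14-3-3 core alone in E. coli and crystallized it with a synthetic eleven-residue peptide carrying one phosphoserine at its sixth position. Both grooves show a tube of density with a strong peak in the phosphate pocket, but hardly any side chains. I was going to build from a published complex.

Density like this arises when a phosphate anchors in the basic pocket and its neighboring residues lie extended along the groove. At 3.7 Å the map says little about their identity, so much depends on which residues could carry the phosphate.

That becomes a problem when a peptide is fused to 14-3-3 and co-expressed with PKA. The kinase can apparently modify a linker serine just before the motif's arginines, and that segment may bind backwards. Such a fusion calls for counting residues from the folded domain and testing both directions.

Your peptide was synthesized with one phosphate at a defined position. It has no linker and has never met a kinase, so go ahead with your plan.

Calculate a difference map before adding the peptide, and confirm that the peak joins the backbone density, since a lone peak could be sulfate. Superpose the published complex, place residue six in the pocket, and keep the usual direction. Refine with restraints suited to the resolution, inspect an omit map for each groove, and leave out unsupported residues.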